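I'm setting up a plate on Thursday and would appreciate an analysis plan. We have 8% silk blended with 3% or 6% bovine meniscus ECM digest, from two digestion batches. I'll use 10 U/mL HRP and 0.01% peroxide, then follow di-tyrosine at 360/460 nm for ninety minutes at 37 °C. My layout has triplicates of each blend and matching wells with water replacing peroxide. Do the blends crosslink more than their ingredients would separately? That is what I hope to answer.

Meniscus ECM tends to lose background fluorescence for the first ten minutes or so of the HRP reaction, and extra peroxide deepens the loss. Your water wells will miss it, as will a reading taken beforehand. Using either as zero can make ECM's apparent crosslinking negative and your predicted sum too small.

First, expand the layout. Add 8% silk alone, plus 3% and 6% ECM alone from each batch, all with the full enzyme and peroxide doses. Those ECM wells matter most. Add enzyme-free ECM wells for drift too.

Read immediately before and after dispensing peroxide, then at least every five minutes. The earlier reading is F(0) if dilution is negligible. Otherwise, use the later one.

Next, plot the mean ECM-only trace for each batch and concentration, and mark its trough as tmin. Don't simply adopt ten minutes, which rests on a single ECM source. For each well, calculate E(t) = F(t) − F(tmin) from the trough onward, and report D = F(0) − F(tmin) beside it. Any crosslinking before the trough remains unmeasurable. A batch without a dip can be zeroed normally.

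For silk and blends, calculate F(t) − F(0), calling the results S(t) and B(t). Your comparison is B(t) against S(t) + E(t).

Interpret a gap cautiously. A blend could exceed the sum because silk bonds to ECM or because it protects ECM's background, and this assay cannot tell you which. For the same reason, B(t) − E(t) is not necessarily silk's signal. The loss within blends is unknown, so try adding D to each plateau, and leave the question open if your answer changes.

Finally, use spare ECM wells to vary peroxide with and without HRP, which checks the dip's origin. Confirm setting separately, for example by tube inversion, since rising fluorescence does not guarantee a stable gel.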